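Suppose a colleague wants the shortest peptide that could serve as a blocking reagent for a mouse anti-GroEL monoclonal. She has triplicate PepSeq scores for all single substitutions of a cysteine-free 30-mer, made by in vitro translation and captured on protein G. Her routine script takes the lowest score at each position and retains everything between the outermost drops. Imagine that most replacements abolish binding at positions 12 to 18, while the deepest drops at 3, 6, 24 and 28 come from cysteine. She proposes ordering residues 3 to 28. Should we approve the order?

The proposed boundaries are not supported. Taking the minimum lets a single variant decide whether a position is needed, and here both ends rest on cysteine. In these DNA-barcoded peptide scans, introducing cysteine into a peptide that lacks it can depress enrichment wherever it is placed. Disulfide formation might explain this, as might fewer tags carrying usable peptide. The drop alone does not show that the original residue touches the antibody.

She should compare cysteine with serine, alanine and wild type at about five distant positions, using her triplicates. If cysteine is consistently low, she should remove it from contact calling. Simply taking the next lowest score would repeat the mistake, because other flanking substitutions can also shift scores widely.

She should instead retain positions where most chemically varied replacements abolish binding. That supports a core at 12 to 18, although it does not prove that this core binds well by itself.

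Hold the long order, and test a few synthetic peptides spanning 12 to 18, with short extensions, for blocking.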